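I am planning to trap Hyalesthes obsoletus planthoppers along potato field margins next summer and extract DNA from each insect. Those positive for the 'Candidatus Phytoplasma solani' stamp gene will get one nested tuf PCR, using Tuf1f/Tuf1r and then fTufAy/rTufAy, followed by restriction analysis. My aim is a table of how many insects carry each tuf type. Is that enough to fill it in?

A table made from that single pass could undercount carriers of each type and miss an uncommon type altogether. The assay gives weak or absent bands in nearly half of infected sugar beet taproots in the Pannonian Plain. Its failure rate in your planthoppers may differ, but you shouldn't presume it is zero.

Order fusAF1, fusAF2 and tufBR1 now. Whenever a stamp-positive insect lacks a clear tuf band, start with the remedy that works in beets: amplify its extract with fusAF1/tufBR1, then reamplify with fusAF2/tufBR1. That retrieves roughly nine tenths of sugar beet failures. To see how it does in insects, tally your own recoveries, with positive and water controls in each run, and confirm a few products by sequencing.

Cut good products from either assay with HpaII and, in another tube, TaiI. Run them on 8% polyacrylamide next to tuf-a, tuf-b and tuf-d standards to separate those three types. Fill in the table only after this second pass, and enter any remaining insects as carriers of undetermined tuf type.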